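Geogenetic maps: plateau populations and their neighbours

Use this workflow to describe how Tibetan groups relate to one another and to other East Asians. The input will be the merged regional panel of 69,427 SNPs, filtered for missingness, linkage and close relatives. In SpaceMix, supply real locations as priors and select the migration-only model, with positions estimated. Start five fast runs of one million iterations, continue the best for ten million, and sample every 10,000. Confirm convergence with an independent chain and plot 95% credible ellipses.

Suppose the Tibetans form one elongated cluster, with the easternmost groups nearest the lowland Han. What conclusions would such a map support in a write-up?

I start with allele frequencies, which become a covariance matrix and then positions, arranged so that covariance decays with distance. Filtering leaves behind some fine detail, but 69,427 SNPs should retain ample regional structure. Drift private to one group can largely go into its own variance term.

Where would long-distance ancestry go? With no admixture term, it has to be absorbed into position or left as poor fit, so a group receiving Han migrants would move towards the Han. That still reflects real affinity. To spoil the description, distant ancestry would have to reorder the groups or create the elongation by itself. I would expect a large, isolated input to pull out one or two populations, whereas a continuous cluster with its eastern end facing its actual lowland neighbours fits a gradient well.

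I also wonder whether the location priors simply hand geography back to me. They help set orientation and scale, but this many markers should dominate the relative positions, and poorly constrained groups would show broad ellipses.

I would therefore write that the Tibetan groups form a genetically coherent cluster with graded internal structure, and that the eastern groups have greater affinity to lowland Han. Where order along the cluster follows longitude, I would describe a west-to-east cline, consistent with geographically structured gene flow, leaving groups with overlapping ellipses unranked. The map does not date that gene flow, give its direction or amount, or distinguish continuous exchange from past admixture, but the descriptive conclusion stands.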